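How do you know that something you have switched off has stopped?

A millipede's leg still straightens after being cut from the body. With the body's fluid pressure gone, elastic joints seem the obvious explanation. However, the narrow base probably holds fluid in, so bending can still generate pressure.

The Ai65F mouse carries a fluorescent gene behind a stop cassette, which the recombinase Flp must remove. Yet vessels in the gut and bladder light up in animals with no Flp, mimicking real labelling. Nobody knows why.

The common thread is an intervention accepted as complete without being measured.

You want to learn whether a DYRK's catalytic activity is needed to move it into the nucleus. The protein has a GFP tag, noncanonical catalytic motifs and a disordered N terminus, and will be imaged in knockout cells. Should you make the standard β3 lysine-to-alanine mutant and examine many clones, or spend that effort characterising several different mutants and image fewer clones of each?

The first option trusts a single alteration to give zero, so anything it spares will be misattributed.

| Case | Supposed off switch | What may persist | False reading |
|---|---|---|---|
| Leg | Detachment | Pressure | Hydraulics are unnecessary |
| Mouse | Stop cassette | Fluorescence | Flp acted here |
| DYRK | Lysine substitution | Catalysis | Import needs no activity |

Extra clones would only repeat the error.

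Take the second option. Analogy cannot give the size of the remainder, but a divergent DYRK's lysine mutant can be about half as active as wild type, on evidence from one enzyme. It can be strongly dominant negative too, while some nearly inactive mutants lack that effect.

Include the lysine, the catalytic aspartate, the activation-loop tyrosine and any atypical loop residues in your panel. Assay equal amounts of purified protein in the linear range with a mock purification, and calculate 100 × (mutant − mock) / (wild type − mock). Image a mutant that scores near zero and is expressed normally.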